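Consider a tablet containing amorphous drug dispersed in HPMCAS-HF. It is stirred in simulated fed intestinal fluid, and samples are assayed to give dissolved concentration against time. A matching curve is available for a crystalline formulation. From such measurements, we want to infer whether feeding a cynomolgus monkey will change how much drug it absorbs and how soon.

The essential step is to repeat the measurement at pH 5.0, 5.5, 5.8 and 6.0 with the medium otherwise fixed. The reason follows from how the curve arises.

Once wetted, amorphous drug can either escape into solution or crystallize in place. Escape depends largely on the polymer dissolving, which requires its acid groups to ionize and therefore slows steeply as pH falls. Crystallization can continue regardless. Escape may thus win at the standard 5.8 and lose at 5.0–5.5, although all these values lie within the fed monkey's reported range.

Crystals can supply only their own solubility, Cs. Hence measure Cs in every medium and calculate S = C/Cs, where C is dissolved concentration. Load at least twice Cs so that S has room to exceed 1, and follow it for five hours at 75 rpm.

Low S could reflect either slow release or crystallization, so examine the residue by diffraction. If S remains around 1 or less at the acidic end, the control is unaffected by pH, and crystals have formed, infer a risk of reduced, substantially delayed absorption. The link to animals is only thinly tested and needs checking by dosing them both fed and fasted.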